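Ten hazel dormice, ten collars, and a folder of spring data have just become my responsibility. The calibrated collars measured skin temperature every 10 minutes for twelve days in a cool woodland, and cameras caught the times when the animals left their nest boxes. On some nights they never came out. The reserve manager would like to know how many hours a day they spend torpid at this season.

Those nights indoors could mean days of cold skin. If I call the commonest reading normal, or trust a possibly cool reading at departure, I risk setting the bar so low that torpor disappears.

Instead, I will count time below each animal's whole-record 80th percentile minus 3°C, requiring two successive readings. Above all, I must see on the plots that this percentile is really warm. Unless more than about a fifth of the readings are, I can report only lower bounds. I am borrowing an unvalidated bat rule, so I will also vary the percentile and margin.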